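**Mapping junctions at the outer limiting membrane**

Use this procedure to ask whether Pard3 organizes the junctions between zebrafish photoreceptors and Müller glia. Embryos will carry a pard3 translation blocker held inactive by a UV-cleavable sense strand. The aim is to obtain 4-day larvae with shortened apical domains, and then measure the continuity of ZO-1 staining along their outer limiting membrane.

Releasing this morpholino shortly before photoreceptors differentiate leaves them looking nearly normal, at least anecdotally. Intact junctions after exposure at about 42 hours post fertilization (hpf) or later could therefore mislead you.

1. Give at least 20 minutes of UV at about 30 hpf. Release at this age more than halves the apical fraction, and shorter exposures haven't been validated.
2. Keep injected siblings unirradiated for comparison, because some morpholino may escape the cage.
3. At 4 days, confirm shorter apical domains, intact layers and enough scorable cells. About half the rods will be missing, which matters when you interpret gaps in ZO-1.
4. Stain for Pard3 before accepting normal junctions as a negative result, because the protein may still be present.
5. Avoid claiming that a defect arose during differentiation, since an effect on progenitors remains possible.

Map junctions in the 30 hpf batches that pass step 3, and report rod counts with them.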